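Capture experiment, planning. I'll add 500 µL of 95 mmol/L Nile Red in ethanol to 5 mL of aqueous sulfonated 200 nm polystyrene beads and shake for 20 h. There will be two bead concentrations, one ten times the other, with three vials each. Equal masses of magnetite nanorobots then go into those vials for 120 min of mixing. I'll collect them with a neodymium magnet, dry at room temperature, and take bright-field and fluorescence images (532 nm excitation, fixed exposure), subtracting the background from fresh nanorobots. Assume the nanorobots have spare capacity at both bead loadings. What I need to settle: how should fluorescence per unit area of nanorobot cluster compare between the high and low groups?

With spare capacity and equal nanorobot masses, I expect about ten times as many beads per unit of magnetite in the high group. Fluorescence should follow if the beads are equally stained, so could the dye run short? The addition is 47.5 µmol, or about 15 mg, far beyond what dissolves in 9% ethanol. Even the stock is unlikely to dissolve fully, so I would check its units. As written, both groups sit in saturated dye, and loading per bead, including any self-quenching, should be similar.

Could leftover dye make the nanorobots themselves glow? Fresh nanorobots would not correct for that. But Nile Red is bright when dispersed in a hydrophobic environment such as polystyrene, and weak in water or as aggregates. Bare magnetite is polar, strongly absorbing and tends to quench adsorbed dye. Direct staining is therefore unlikely to swamp the beads. Entrained precipitate is the likelier background at this loading, but it should be relatively dim and similar in both groups, reducing the ratio while preserving the order. Even background equal to the entire low-group bead signal would leave a ratio of 5.5. A bead-free dye vial taken through collection would measure it.

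I also consider that dried magnetite clusters absorb both excitation and emission, so I mostly see beads near their surfaces. For similar clusters, that loses a similar fraction in each group, although uneven packing makes the measurement only semiquantitative.

I expect clearly greater background-subtracted fluorescence per unit cluster area in the high group. Tenfold is the ideal, and a severalfold difference is more likely in practice. I would outline clusters in bright field and choose the fixed exposure so that the high group does not saturate the camera.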